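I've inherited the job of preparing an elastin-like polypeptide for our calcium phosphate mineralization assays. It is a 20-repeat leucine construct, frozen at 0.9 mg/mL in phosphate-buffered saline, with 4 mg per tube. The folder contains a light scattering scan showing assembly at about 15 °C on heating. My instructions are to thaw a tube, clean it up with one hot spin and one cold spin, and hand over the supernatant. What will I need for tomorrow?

My instinct is to swirl the pellet in cold buffer, but that scan only describes heating. Short, hydrophobic chains like this can remain clumped far below their assembly temperature, although longer ones come back easily. I'm also above the rough 0.4 mg/mL danger point, so my cold spin could remove the very protein I want.

Above all, then, I need a bath sonicator and plenty of ice. The stock may thaw with aggregates in it, so I'll sonicate it on ice and bring it to 12 mL, about 0.33 mg/mL. I'll warm it just until it clouds, spin straight away and ice the pellet. It can't wait on the bench, which is above its transition.

After adding 12 mL of ice-cold buffer, I'll sonicate on ice for 30 minutes before any cold spin.

Other groups have had mixed results, so I should verify this on an unspun aliquot by light scattering at 5 °C. Below about 10 nm, I can proceed. At hundreds of nanometers, I'll add cold buffer and sonicate again.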